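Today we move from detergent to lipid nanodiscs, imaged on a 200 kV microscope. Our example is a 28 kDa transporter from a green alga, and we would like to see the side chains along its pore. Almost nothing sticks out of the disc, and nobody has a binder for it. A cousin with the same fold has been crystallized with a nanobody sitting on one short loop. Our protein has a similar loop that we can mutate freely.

You might reach for BRIL, but its junctions can bend in a nanodisc too, and aligning on a swaying handle blurs the pore. So borrow the cousin's handle. Transplant its loop, along with the residues that hold it in shape, keeping helical register and using no linkers. Now its nanobody can grip your transporter directly. Adapt that nanobody's framework to bind NabFab, a universal anti-nanobody Fab, and you have mass with a potentially much stiffer attachment. This is unproven beyond one carrier, so check transport and look for detail in the pore helices.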